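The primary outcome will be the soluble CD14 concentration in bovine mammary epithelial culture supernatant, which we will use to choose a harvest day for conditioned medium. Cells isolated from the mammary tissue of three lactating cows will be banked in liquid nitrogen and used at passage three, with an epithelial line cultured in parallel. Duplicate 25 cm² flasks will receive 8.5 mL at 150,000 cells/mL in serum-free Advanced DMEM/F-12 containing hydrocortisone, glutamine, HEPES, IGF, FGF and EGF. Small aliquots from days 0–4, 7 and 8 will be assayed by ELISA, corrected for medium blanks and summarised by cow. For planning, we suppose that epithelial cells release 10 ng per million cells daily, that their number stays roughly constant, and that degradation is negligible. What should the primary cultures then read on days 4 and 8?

Each flask receives 8.5 mL at 150,000 cells/mL, or 1.275 million cells. At the assumed rate, these release 12.75 ng daily, raising the concentration by 1.5 ng/mL per day.

Lactating mammary tissue contains macrophages and neutrophils, which could contribute soluble CD14. However, neutrophils are short-lived and survive freezing poorly, non-adherent cells leave with medium changes, and macrophages divide little and tend to remain on the plastic during trypsinisation. Three passages should therefore deplete them heavily, and the medium supplies no dedicated myeloid growth factor. Even at ten times the epithelial release rate, leukocytes would need to make up roughly a tenth of the culture to double the reading. A more plausible residue, well below 1%, would add only a few percent.

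The bovine albumin preparation in the medium might contribute background, but the medium blanks account for that. Sampling also matters little: removing an aliquot leaves the concentration unchanged and only reduces the volume receiving later secretion. Aliquots of about 100 µL would raise the final value by a few percent.

With no medium change, the primary cultures should read about 6 ng/mL on day 4 and 12 ng/mL on day 8 after blank correction, equivalent to roughly 51 and 102 ng per flask. Under these assumptions, day 8 gives about twice the concentration.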